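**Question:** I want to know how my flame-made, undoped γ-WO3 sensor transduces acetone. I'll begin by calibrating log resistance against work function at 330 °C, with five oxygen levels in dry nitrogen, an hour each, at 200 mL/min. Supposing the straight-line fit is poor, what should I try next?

**Best answer:** You've chosen the relation's form in advance, and a wrongly imposed form distorts the numbers fitted within it. Virologists who assume that two fluorescent labels contribute equally, when they don't, undercount the genomes founding a plant cell's infection.

Your imposed form is pure band bending. Forcing it would distort the slope, either way depending on which points you kept, and misassign acetone's signal to electron affinity.

On this material, oxygen can give a truly non-monotonic relation, possibly by adsorbing as molecules, so extra points needn't help. Check the apparatus with SnO2. If that behaves classically, report the WO3 oxygen series without a fit. Then step acetone from sub-ppm levels to tens of ppm in dry air, holding oxygen constant. That series can still be log-linear. Fit ln(R/R_air) = Δφ/(mkT) and judge transduction from this m, with values near one being consistent with depletion control.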